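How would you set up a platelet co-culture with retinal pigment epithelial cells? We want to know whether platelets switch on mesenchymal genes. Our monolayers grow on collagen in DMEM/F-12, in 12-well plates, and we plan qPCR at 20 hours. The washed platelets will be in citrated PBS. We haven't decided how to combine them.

Best answer: Think about the journey between pipette and monolayer. A component that responds to its surroundings can react in transit and have little effect left on arrival.

Your platelets will cross medium containing roughly 1 mM calcium. In carcinoma cultures, medium calcium can weaken platelet-induced EMT expression, probably by allowing premature activation. For retinal cells this is only a suspicion, but it could give you a false negative.

Settle it by adding 0, 0.5, 0.75, 1, 1.25 or 2 mM EGTA immediately before platelets at 2 × 10⁷/mL. Aim near equimolar with your calcium. In DMEM that means about 2 mM, and exceeding 3 mM can almost eliminate vimentin induction, so don't borrow that medium's dose. Include buffer and TGF-β controls at every concentration. Because these epithelial junctions need calcium, accept a dose only if it improves platelet induction without altering junctions, attachment or either control.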